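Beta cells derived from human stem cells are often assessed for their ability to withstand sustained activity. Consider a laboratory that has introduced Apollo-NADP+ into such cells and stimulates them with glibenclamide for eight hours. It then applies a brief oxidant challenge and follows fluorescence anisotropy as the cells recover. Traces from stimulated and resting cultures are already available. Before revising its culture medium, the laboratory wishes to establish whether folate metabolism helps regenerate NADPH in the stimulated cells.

The central rule is to let the stress response develop before inhibiting the pathway. Brief methotrexate treatment blocks folate cycling, whereas long treatment can also inhibit NAD kinase. Because stress appears to increase the NADP+ pool, adding both drugs at the outset may prevent the very surplus that makes folate dependence visible. Cutting both exposures short risks missing the adaptation altogether.

Begin with a pilot, because the following conditions come from larval zebrafish and must be re-established for a new cell type. Apply 20 µM glibenclamide for eight hours, and introduce 50 µM methotrexate or vehicle after the seventh. Offset the start times so that every culture reaches the microscope on schedule. In parallel, prepare unstressed controls with and without inhibitor, an eight-hour co-treatment, and stressed cultures given 200 µM UK5099 for the closing hour. The last group blocks pyruvate cycling and should demonstrate slowed recovery.

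Acquire a five-minute baseline, a five-minute diamide pulse and a ten-minute washout. Larvae receive 10 mM diamide; adjust this so that oxidation reaches a steady level and resting cultures recover in roughly five minutes. Verify that the fall is equally deep and fast across groups and that an unresponsive sensor variant gives a flat trace. Inspect absolute baselines, as subtraction conceals resting differences.

Fit each phase independently, with no requirement to regain baseline. For anisotropy r, report two quantities:

Plateau shift = r(20 min) − r(5 min).

Half-time = time from the start of washout to half of that culture's own recovery.

The expected signature is a lowered plateau with a similar half-time, seen in stressed cells after late methotrexate and lost with continuous exposure. Rate alone would overlook it. Since this reasoning rests on drugs and sensor responses, corroborate it with LY345899 and assay NADP pools before asserting the kinase mechanism.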